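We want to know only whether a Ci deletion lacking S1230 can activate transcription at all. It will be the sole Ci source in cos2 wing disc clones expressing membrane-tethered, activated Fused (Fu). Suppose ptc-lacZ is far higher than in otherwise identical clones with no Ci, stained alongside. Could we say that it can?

Leftover wild-type Ci would be the usual objection, but your deletion is the only source.

Testing an altered protein without its partner can distort its response to an input. Specifically, without Cos2, Fu stimulates intact Ci but often inhibits variants missing a site cluster, for unknown reasons. That may well happen in your clones, and it would mislead anyone measuring Fu responsiveness.

Your question, however, is whether the protein has any activating ability. Inhibition could shrink a real signal, but couldn't create one above the no-Ci control. So yes, that result would settle it. Run the comparison as planned, image both genotypes at the same settings, and report that the deletion can activate ptc-lacZ under these conditions.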